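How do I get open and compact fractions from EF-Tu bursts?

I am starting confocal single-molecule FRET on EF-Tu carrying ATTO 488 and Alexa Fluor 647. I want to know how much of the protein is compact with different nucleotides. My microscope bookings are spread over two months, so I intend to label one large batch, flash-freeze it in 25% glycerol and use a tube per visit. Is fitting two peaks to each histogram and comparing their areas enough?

Best answer: A high-FRET peak counts every molecule that gives high FRET, whether or not it is in a functional compact state. EF-Tu with your dyes can acquire a population at E = 0.9–1 after freezing and thawing, even with glycerol and flash-freezing. A two-peak fit can absorb it into the compact area. If a fraction f is spurious, a true compact fraction p reads as f + (1 − f)p.

The most useful change is to label a small batch shortly before each booking, ideally from recently purified protein. Keep it dark, on ice and unfrozen, and measure promptly. Freeze only backups. Then work as follows.

1. Predict both peaks with E = 1/[1 + (R/R₀)⁶], where R is the dye separation and R₀ is the Förster radius. A compact peak near 0.8 can merge with the artifact.
2. Before every measurement, incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C. Dilute to 50–100 pM in buffer containing 1 mM nucleotide and 0.1 mg/mL BSA. Measuring just after adding GDP overstates the compact fraction.
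3. Record replicate never-frozen references with GDP and with a nonhydrolyzable GTP analog.
4. Run GDP first at every session and on every thawed tube, since this mostly open sample exposes extra high FRET. One good tube cannot vouch for another.
5. Among doubly labeled molecules, compare the fraction above 0.9 with your reference. If the rise exceeds the scatter of fresh replicates, label again. Deleting those bursts would discard real compact molecules too.
6. Confirm that the analog still shifts the protein toward compact, and reproduce the result in at least three measurements from two purifications.

This is a practical observation whose cause, frequency and size are not established. Shelf life on ice is also unknown, so let the GDP control tell you when to relabel.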